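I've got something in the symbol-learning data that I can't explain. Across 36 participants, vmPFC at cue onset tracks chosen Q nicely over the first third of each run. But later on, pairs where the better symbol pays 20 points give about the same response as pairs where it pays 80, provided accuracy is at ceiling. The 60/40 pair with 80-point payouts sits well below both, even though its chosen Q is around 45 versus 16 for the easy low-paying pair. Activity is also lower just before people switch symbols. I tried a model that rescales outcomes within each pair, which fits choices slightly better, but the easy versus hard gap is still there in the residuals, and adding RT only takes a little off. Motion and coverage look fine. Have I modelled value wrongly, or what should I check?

My best bet is that vmPFC is tracking confidence in the choice more than expected points. Early on, Q and confidence rise together. Later, both easy pairs are near certain whatever they pay, the 60/40 pair stays uncertain, and confidence dips before switches. Your Q-learning needn't be wrong, and rescaling alone would not leave that residual gap. RT captures confidence only partly.

I'd check these in order:

- Add confidence alongside chosen Q and RT on one cue regressor, with orthogonalisation off. Z-score within run, across pairs, and compare the confidence and Q betas in an independent vmPFC mask. Use ratings if you have them. Otherwise, the rescaled model's probability of the chosen option, or negative choice entropy, is a rough proxy. Confidence should absorb the easy versus hard gap, and late trials will separate the accounts best.
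- Compare it with rescaled chosen minus unchosen value, the closest rival. Confidence should flatten once choices reach ceiling, while value difference can keep growing, though they may be too correlated to distinguish.
- Fit a policy-learning model, such as an actor-critic, since a settled preference could also produce this pattern. Compare held-out choice prediction and simulated switching.
- Test whether the pre-switch dip survives controlling for the previous outcome, because losses both lower Q and prompt switches.

If these remain tied, report the signal as consistent with confidence or relative preference. Even if confidence wins, a value signal may coexist with it. Next time, cross payout with difficulty, collect a confidence rating after every choice and before feedback, and finish with choices between symbols from different pairs to test whether people learned the absolute values.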